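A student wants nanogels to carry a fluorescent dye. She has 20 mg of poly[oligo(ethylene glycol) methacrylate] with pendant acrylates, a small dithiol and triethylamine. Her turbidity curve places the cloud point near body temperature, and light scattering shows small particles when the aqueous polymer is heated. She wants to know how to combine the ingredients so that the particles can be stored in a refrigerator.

Hot chains form particles whether or not they are crosslinked, so their size reveals little about bonding. Surviving refrigeration requires bridges, which require dithiol and amine beside the acrylates. Chains collapsing from water probably leave these reagents outside, although that explanation is unconfirmed. The ingredients should therefore precipitate together. Dissolve polymer (0.5 mg/mL), dithiol (one thiol per acrylate) and catalytic triethylamine in tetrahydrofuran. Promptly drip this into three volumes of vigorously stirred deionized water at 70 °C, vented in a hood. Hold for two hours, then cool and remeasure. Nanogels swell, whereas unlinked aggregates vanish.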